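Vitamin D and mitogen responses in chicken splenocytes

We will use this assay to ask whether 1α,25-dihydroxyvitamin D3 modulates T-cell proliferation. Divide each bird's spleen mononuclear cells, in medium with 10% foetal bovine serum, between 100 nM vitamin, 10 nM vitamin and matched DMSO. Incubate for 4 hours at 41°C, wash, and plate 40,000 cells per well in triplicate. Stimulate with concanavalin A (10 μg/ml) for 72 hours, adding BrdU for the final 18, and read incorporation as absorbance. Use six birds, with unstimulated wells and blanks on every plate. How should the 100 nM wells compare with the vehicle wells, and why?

Concanavalin A drives T cells into division by cross-linking surface glycoproteins, including the T-cell receptor complex, and continued expansion depends on interleukin-2. The active vitamin needs no further metabolism and acts through a nuclear receptor that chickens share with mammals. Its established effects are to dampen interleukin-2 production, slow cell-cycle entry and make accessory cells less stimulatory.

One concern is that BrdU absorbance reflects total DNA synthesis per well, so killing cells would look like inhibiting them. To explain a clear fall in signal, though, the treatment would have to remove a substantial share of the responding cells. A four-hour exposure to 100 nM in 10% serum is an ordinary immunomodulatory treatment, well below the micromolar range where nonspecific toxicity becomes a concern, and the solvent is matched. Appreciable killing is therefore unlikely. A viability stain after washing and again at about 24 hours would document this before differences in growth complicate the counts.

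I also wondered whether washing would end the exposure too soon, since resting T cells express little receptor until activated. The hormone is lipophilic, however, and 100 nM is far above the receptor's affinity even allowing for serum binding. Some will remain with the cells, and monocytes in the preparation can respond during the preincubation. The wash may make the effect smaller than continuous exposure would, but is unlikely to abolish it.

I expect the stimulated 100 nM wells to give lower absorbance than the stimulated vehicle wells, while remaining above unstimulated background. The likeliest reason is partial, receptor-mediated inhibition of T-cell proliferation in living cells. The 10 nM wells should be intermediate or close to vehicle. Run the assay as planned, and compare each bird's background-corrected response with its own DMSO control.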